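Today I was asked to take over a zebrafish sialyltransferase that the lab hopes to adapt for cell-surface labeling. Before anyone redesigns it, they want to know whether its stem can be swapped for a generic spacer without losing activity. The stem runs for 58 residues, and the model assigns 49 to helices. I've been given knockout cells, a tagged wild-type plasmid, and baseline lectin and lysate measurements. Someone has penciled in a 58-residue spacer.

Equal numbers of residues need not span equal distances. At 1.5 Å per helical residue and 3.5 Å per extended one, this stem reaches about 105 Å, while the penciled spacer could reach about 200 Å. If that construct failed, I couldn't separate lost sequence from surplus length. A tiny spacer alone would leave the opposite doubt.

So the important purchase is something in between. Scaling the helical portion and adding the rest gives me (1.5 × 49 ÷ 3.5) + 9 = 30 residues, within the suggested starting range of 50–60% of the native count. I'll request glycine-serine spacers of 4, 30 and 58 together. I expect most from 30, though the calculation hasn't been validated and real chains spend their time coiled.

Next I'll put the set into knockout cells with wild type as the reference. Lectin binding will report cellular product. For specific activity, I'll divide the lysate rate by all the enzyme likely to have a complete catalytic domain, cleaved bands included. Counting only full-length protein could make a heavily clipped variant look too good.

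I also want images with Golgi and endoplasmic reticulum markers. If a feeble variant never leaves the reticulum, I'll suspect folding or trafficking and consider another length.

The answer I give the lab will come from the winning spacer. Just one that fully rescues means we don't need the native sequence for activity in this setup. If they all lag, I'll sample either side of the winner, remove helices one at a time, and check whether the catalytic domain works as a soluble protein.

Before anyone builds on a successful swap, I'll run a cycloheximide chase and co-immunoprecipitate two differently tagged copies, because normal activity can hide faster degradation and weaker assembly. I'll also retest near endogenous expression, where the rescue might be less complete.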